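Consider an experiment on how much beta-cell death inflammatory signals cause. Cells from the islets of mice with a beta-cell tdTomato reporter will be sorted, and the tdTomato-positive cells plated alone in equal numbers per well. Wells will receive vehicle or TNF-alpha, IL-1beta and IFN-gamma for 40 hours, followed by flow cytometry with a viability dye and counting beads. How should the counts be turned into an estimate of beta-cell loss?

Begin with what a viability dye records. It sorts cells into living and dead without regard to type. Suppose a vehicle well ends with B living beta cells and N living non-beta cells. Let b and n be the survival of each type under treatment, relative to vehicle. The treated well then holds bB + nN living cells, and overall survival is

S = (bB + nN) / (B + N).

In intact mouse islets, this leaves two unknowns. Forty hours with these three cytokines can kill roughly half the cells, and both populations contribute, so S cannot be taken for b. Nor can the dead cells be classified afterwards, since dying beta cells lose tdTomato. Work on whole islets therefore needs a separate living count for each population.

Here, only reporter-positive cells go into the wells. N is effectively zero, and the expression reduces to

S = bB / B = b.

The usual viability measurement is thus a measurement of beta cells. A dead cell that has lost its fluorescence was still a beta cell when it was plated.

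The procedure follows directly.

1. Set the dead gate with a heat-killed sample.
2. Collect the medium from each well, detach the remaining cells, and pool the two so that floating cells are included.
3. Stain with the viability dye, wash all samples alike, and add a known number of beads.
4. Calculate living cells per well as dye-negative cell events multiplied by beads added, divided by bead events.
5. Divide the treated count by the vehicle count from the same sort to obtain S, and repeat with independent sorts.

Purified cells need not die to the same extent as cells in whole islets, so let the counts supply the size of the effect. Report 1 − S as the cytokine-induced loss of beta cells in these cultures.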